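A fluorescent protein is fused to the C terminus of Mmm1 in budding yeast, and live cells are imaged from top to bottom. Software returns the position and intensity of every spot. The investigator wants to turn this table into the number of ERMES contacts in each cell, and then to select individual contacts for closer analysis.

Start with what produces a spot. Any sufficiently large cluster of tagged molecules will do, and because Mmm1 resides in the ER membrane, clustering need not involve a mitochondrion. For each cell, therefore,

N = C + S,

where N counts all spots, C counts those associated with mitochondria, and S counts strays. Strays lack detectable partner subunits and occur in roughly one cell in four, although that frequency is poorly established across strains.

If a fraction f of cells carries an average of k strays each, then

mean N − mean C = f × k.

Assuming k = 1 gives an excess of 0.25, about 5% of a typical 5.5 foci. The mean looks normal, as growth can, while every fourth cell offers a false contact for selection.

Subtracting 0.25 cannot tell you which spot is false, so each needs independent evidence. Image a mitochondrial matrix marker at 0.2–0.3 µm spacing, and keep spots on or beside it within a slice, ideally confirming a second subunit. Report your measured f and the excluded fraction, ΣS/ΣN. Better still, pair that marker with Mdm12 or Mdm34, C-terminally tagged at the endogenous locus.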